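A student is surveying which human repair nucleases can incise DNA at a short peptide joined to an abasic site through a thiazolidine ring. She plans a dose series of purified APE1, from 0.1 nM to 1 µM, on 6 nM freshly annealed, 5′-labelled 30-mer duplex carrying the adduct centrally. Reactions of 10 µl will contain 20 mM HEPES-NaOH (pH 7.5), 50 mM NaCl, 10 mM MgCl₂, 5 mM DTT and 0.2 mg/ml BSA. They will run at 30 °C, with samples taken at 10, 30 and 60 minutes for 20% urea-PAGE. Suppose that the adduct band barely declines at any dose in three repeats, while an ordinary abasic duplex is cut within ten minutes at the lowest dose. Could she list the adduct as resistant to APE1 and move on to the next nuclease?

The control would show that the enzyme is active and that the buffer supports ordinary abasic incision. The dose range is also generous, since 1 µM is ten thousand times the dose that cuts the control and far exceeds the substrate. Too little enzyme, too little time or running at 30 °C therefore seem poor explanations for a negative result.

Could the substrate mislead her? APE1 strongly prefers duplex DNA, but a freshly annealed 30-mer should stay paired at this temperature and salt concentration, even with a central lesion. If the thiazolidine reverted, it would expose an abasic site and give cleavage, so a persistent band argues against that. Incision just 5′ of the lesion would release a labelled fragment of about half the length, which this gel would easily resolve.

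What I cannot dismiss is whether the control tests the right activity. With the sugar opened and tied to a peptide, this is no longer an ordinary abasic site, and cutting it might depend on the nucleotide incision activity that APE1 uses on bulkier or otherwise atypical lesions. The two activities have different requirements. Abasic incision works well at 5 to 10 mM magnesium, whereas nucleotide incision is favoured at about 1 mM or below and at slightly lower pH, and is strongly suppressed by high magnesium. Her 10 mM MgCl₂ could therefore give an excellent control while suppressing the reaction she is looking for. The large enzyme excess offers some reassurance, but every dose and repeat shares that buffer, and free magnesium in cells is typically only around 0.5 to 1 mM. I cannot tell from this whether APE1 will cut the adduct, since the peptide might truly block it.

I am confident that the result would support only a statement of little or no incision in this buffer, so she should not list it as resistant yet. She should repeat the dose series at about 0.5 mM MgCl₂ and pH 6.8 to 7, alongside a known nucleotide incision substrate such as an alpha-deoxyadenosine duplex. If that is cut and the adduct survives, she can record resistance and move on.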